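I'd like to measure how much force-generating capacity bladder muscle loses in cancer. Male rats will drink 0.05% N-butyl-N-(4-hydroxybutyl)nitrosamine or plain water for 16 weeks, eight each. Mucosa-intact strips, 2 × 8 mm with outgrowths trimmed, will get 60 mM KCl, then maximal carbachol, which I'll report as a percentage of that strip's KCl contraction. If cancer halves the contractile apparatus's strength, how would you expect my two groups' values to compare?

Let's trace both contractions to the force sensor. KCl depolarises the muscle and admits calcium. Carbachol acts through muscarinic receptors, raising calcium and increasing calcium sensitivity. Both then pull through the same actin and myosin, so our reference depends on the very thing we want to measure.

Suppose a healthy strip gives 20 mN with KCl and 30 mN with carbachol, which we report as 150%. If we halve the apparatus's strength, we get 10 and 15 mN, which is again 150%. If cancer did nothing at all, we would also see 150%. The normalisation cancels the entire loss.

Could anything separate the groups? Altered receptors, calcium channels or mucosal signalling might affect one stimulus more than the other, but that would reflect activation and tell us little about strength. Raw force has its own problem, because thickened mucosa and tumour can leave equal-sized strips with different amounts of muscle, even after trimming.

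So we should expect about the same percentage in both groups, despite a true halving. To measure the loss, we should stretch each strip to its optimal length and report KCl and carbachol forces per unit of muscle cross-sectional area, using histology to exclude mucosa and tumour. Both should then be about half the control value. We can keep the carbachol-to-KCl ratio as a separate measure of muscarinic responsiveness.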